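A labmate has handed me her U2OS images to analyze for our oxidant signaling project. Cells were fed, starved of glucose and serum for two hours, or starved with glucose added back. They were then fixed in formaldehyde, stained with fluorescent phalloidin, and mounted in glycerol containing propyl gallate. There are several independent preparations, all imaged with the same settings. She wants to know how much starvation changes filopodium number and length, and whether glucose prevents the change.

Seeing propyl gallate beside starved U2OS cells makes me pause. In living, starving cells it can raise filopodium counts, probably by mimicking superoxide dismutase and turning extracellular superoxide into the signal H₂O₂. Had it been in the starvation medium, I would want dishes without it, and others with catalase to see whether any increase disappeared.

Here it touched the cells only after fixation. Fixed cells cannot signal or grow filopodia, so it is simply slowing photobleaching. I can analyze these images in the ordinary way.

1. I'll have the filenames coded so that I cannot tell which treatment I am scoring.
2. I'll set inclusion rules before counting. Cells must be intact, in focus, fully within the field, and not dividing, with comparable amounts of free edge.
3. I'll define a filopodium as a thin actin-containing projection beyond the cell margin and apply one minimum length throughout. I'll flag strongly retracted cells, because retraction fibers can resemble filopodia in still images.
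4. I'll count filopodia on each cell and trace each from base to tip. Number and length get separate columns, since one may change without the other.
5. After decoding, I'll calculate a mean for each condition within each preparation. The independent preparations are my replicates.
6. I'll subtract the fed mean from the starved mean for each preparation, then report the average difference with its confidence interval, for both number and length.
7. I'll compare glucose add-back with the other two conditions in the same paired way. Values near the fed level would point to glucose loss, whereas values near the starved level would point to serum withdrawal or another part of the medium change.

Her question needs no new treatments and no correction for the mountant. I'll record its composition in the methods and start coding the files.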